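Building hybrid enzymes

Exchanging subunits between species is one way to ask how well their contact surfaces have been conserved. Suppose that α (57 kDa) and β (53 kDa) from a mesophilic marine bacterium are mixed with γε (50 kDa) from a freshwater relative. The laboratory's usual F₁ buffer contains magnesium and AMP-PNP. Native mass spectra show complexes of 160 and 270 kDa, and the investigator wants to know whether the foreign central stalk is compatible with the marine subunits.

It is natural to blame an incomplete hybrid on the foreign stalk, but the nucleotide can produce the same result. Analogues are not interchangeable, even where assembly requires only binding. An F₁ that completes its ring in ADP or ATPγS may show nothing larger than α₂β₂γε in AMP-PNP. Entry of the last αβ pair seems unusually easy to disturb, so it must be verified for every combination of ligand and protein.

Begin with the decisive experiment, which is to assemble both the hybrid and the all-marine enzyme under five conditions: ATP, ADP, ATPγS, AMP-PNP and no nucleotide. Use a 3:3:1 ratio of α, β and γε, with nucleotide and MgCl₂ at 2 mM each, and allow one hour at 4 °C.

Next, predict the masses from M(n) = M(γε) + n[M(α) + M(β)], counting any tags. The hybrid should give 160, 270 and 380 kDa, so the present spectra end one pair short. For LILBID, list charge states one to five and include forms that have shed ε.

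Measure with soft desorption in ammonium acetate that still contains the nucleotide and magnesium, since the sharper peaks gained by dilution come at the cost of dissociation. Identify the heaviest complex in every sample, and interpret absences only against an ATP control showing full rings at unchanged settings. A 380 kDa hybrid in ATP or ADP shows that the stalk fits. Suspect incompatibility when the hybrid fails under conditions in which the parent succeeds.

Confirm negative results by gel filtration or by adding the marine δ, since δ appears to recognise only closed rings. Spectra alone cannot separate fragility from failure to assemble. Then compare ATPase activity with enzyme assembled in cells, as a correct mass can accompany very poor turnover.

Support for the AMP-PNP effect is limited and varies among laboratories, so check it in the parent enzyme. It should not be assumed for intact F₁ given AMP-PNP afterwards, or for thermophilic subunits that assemble without nucleotide.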